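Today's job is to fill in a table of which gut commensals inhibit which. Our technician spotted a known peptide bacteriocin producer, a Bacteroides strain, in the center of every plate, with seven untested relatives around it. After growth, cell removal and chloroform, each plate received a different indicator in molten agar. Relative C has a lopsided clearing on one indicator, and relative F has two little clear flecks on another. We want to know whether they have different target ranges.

I nearly entered two new activities, but both share a plate with our positive control. If its peptide stays mostly on the surface, the incoming agar could have dragged some onto C in one pour and onto F in the next. There need not even be a connecting trail. My table would then describe how the plates were poured.

For now, both entries read "undetermined." I'll go over the full lawns, sketching what lies on footprints, what extends from them and what stands apart, and look for trails leading toward the center.

The essential change is to stop sharing plates, and that includes the positive control. Since the sources are uncertain, I'll run all seven relatives singly against those two indicators, with indicator-only controls. I'll ink the spot boundaries first and pour gently from a recorded point. A plus requires reproducible inhibition in isolation, however ragged.

Support for the dragging explanation is slim, so I'll also overlay the known producer from different directions. Trails that track the pour, with intact control lawns, would make it more convincing.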